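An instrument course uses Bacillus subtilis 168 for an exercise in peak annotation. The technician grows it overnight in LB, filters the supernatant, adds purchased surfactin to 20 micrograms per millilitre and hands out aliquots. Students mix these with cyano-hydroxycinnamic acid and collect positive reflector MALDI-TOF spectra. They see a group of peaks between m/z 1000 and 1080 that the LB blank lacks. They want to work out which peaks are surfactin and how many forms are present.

A hasty count of one compound per peak would overstate the number of surfactins, since each molecule can appear as several ions. The correct count follows from how the signal arises.

First, the compound must be in the tube. When the bacterium is its only possible source, a species name or gene cluster cannot guarantee that. Strain 168 makes no surfactin because its activating enzyme, Sfp, is defective, and claims about a reference strain's own output need chemical evidence and a producer control. Here the technician added surfactin. Its presence does not depend on biosynthesis, so ordinary matching to calculated masses is appropriate.

Second, commercial surfactin is usually a mixture of homologues whose fatty chains differ in steps of 14.016 Da. Third, each homologue can acquire a proton, a sodium ion or a potassium ion. These ions are mostly singly charged, so the two effects simply add:

m/z = 1008.66 + 14.016n + a.

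Here n is 0, 1 or 2 for the common homologues, and a is 0 for the protonated ion, 21.98 for sodium or 37.96 for potassium. The procedure follows directly.

1. Calibrate with standards that bracket the region, and set aside any peaks shared with the blank.

2. Calculate the protonated series, which falls near 1008.7, 1022.7 and 1036.7.

3. Calculate the sodium series, near 1030.6, 1044.7 and 1058.7, and the potassium series, near 1046.6, 1060.6 and 1074.6.

4. Match the observed peaks within the instrument's tolerance. Fragment ambiguous ones, and leave those that do not fit unassigned.

5. Group the matches by n and count each group once. This gives the number of homologues detected, although isomers of equal mass remain unresolved.

The students can report these groups as homologues of the added surfactin. No further strains or growth conditions are needed to answer their question.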